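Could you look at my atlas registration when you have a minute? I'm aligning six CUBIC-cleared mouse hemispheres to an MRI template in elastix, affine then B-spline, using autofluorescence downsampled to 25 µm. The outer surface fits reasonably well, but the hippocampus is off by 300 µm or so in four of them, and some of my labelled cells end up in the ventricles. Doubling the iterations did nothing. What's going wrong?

Most likely the outer surface is dominating the fit, while the ventricles, which clearing often distorts, have too little influence or freedom to move. More iterations won't help once that fit has converged. I haven't seen the images, so first overlay the affine and B-spline results on the template, then use what you see:

- If the interior barely moves, refine the grid over four resolutions to about 300 to 500 µm and reduce any bending penalty. Use a slightly eroded mask for the B-spline stage, and check that grid spacing and image headers use the same units.
- If it moves to the wrong place, suspect the contrast difference. Use Mattes mutual information with around 5,000 samples, correct uneven illumination, and crop the template to the matching hemisphere. Increase the bending penalty if the Jacobian shows folding.
- If the images align but the cells don't, check voxel scaling and transform direction. Transformix maps points from fixed to moving space, so your hemisphere should be the fixed image.

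If the four bad samples have collapsed or enlarged ventricles, go straight to adding 10 to 20 landmarks around the ventricles and dentate gyrus with CorrespondingPointsEuclideanDistanceMetric, keeping a few extra to measure the error. Failing that, register through the Allen template, whose autofluorescence contrast is closer to yours.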